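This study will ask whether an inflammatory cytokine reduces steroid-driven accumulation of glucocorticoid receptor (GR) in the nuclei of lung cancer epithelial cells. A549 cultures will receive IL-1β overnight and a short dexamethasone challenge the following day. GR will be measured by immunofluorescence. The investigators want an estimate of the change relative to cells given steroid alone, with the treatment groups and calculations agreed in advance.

The medium change between the two treatments determines what this study can detect. Overnight IL-1β lowers nuclear GR by about 30% when it remains present during the challenge. Replacing it with steroid alone gives no clear reduction and would make an active cytokine appear inactive. Introducing it only with the steroid also gives no clear reduction. The primary analysis will therefore use continuous exposure.

Treatment. The test arm will receive 5 ng/mL IL-1β for 16 hours, followed by one hour in 10 nM dexamethasone plus 5 ng/mL IL-1β. Controls will be steroid only, vehicle only, and cytokine only, the last receiving IL-1β in both phases. Every arm will undergo identical medium changes, and the composition of each medium will be recorded before the data are analysed.

Measurement. Cells will be fixed at the end of the challenge, stained together and imaged with common settings. Nuclear, cytoplasmic and total GR intensities will be recorded. Comparison of steroid-only with vehicle wells will confirm that dexamethasone has driven GR into the nucleus.

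Calculation. Within each independent experiment, each arm will be expressed as 100 × its nuclear intensity / steroid-only nuclear intensity. The mean across experiments will be reported with a 95% confidence interval. The expected value for the test arm is about 70. This expectation applies only to continuous exposure, and published effect sizes will be used for comparison only where both the pretreatment and challenge media match ours.

Interpretation. IL-1β by itself lowers receptor levels, so a weaker nuclear signal may reflect less receptor as well as impaired transport. Cytoplasmic and total GR will accompany the primary result for this reason.

If the test arm's interval lies wholly below 100, we will conclude that IL-1β, present before and during the challenge, reduces steroid-driven nuclear GR in A549 cells.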